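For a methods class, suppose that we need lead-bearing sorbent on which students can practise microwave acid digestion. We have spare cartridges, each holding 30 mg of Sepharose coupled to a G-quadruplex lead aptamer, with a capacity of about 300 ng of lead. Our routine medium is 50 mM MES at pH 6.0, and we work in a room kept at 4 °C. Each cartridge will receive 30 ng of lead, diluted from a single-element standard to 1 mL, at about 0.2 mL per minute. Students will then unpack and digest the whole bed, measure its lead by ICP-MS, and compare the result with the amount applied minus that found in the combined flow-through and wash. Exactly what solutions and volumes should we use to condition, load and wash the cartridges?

The obvious choice is the routine MES throughout, but G-quadruplex aptamers are usually folded in potassium, so its absence needs considering. That practice suits aptamers whose targets recognize an already folded quadruplex. Here lead itself occupies the central channel and drives folding, so potassium is unnecessary and could compete for the site. Sodium from adjusting the MES is a much weaker competitor.

The buffer otherwise suits lead. MES barely complexes it, and pH 6.0 limits hydrolysis, whereas phosphate or EDTA would divert it from the aptamer. The standard's nitric acid could disturb binding, but dilution disposes of that. Even 3 µL of a 10 mg/L standard in about 0.3 M acid contributes only 0.3 M × 3/1,000 = 0.9 mM acid against 50 mM buffer.

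Overloading is unlikely at 30/300, or 10% of capacity. Cold should stabilize the complex, although it could slow binding and allow some breakthrough. That loss is measured in the collected liquid, so it does not spoil the comparison. Some lead might also bind to the support or DNA backbone, which would matter in a selectivity experiment, but digestion of the whole bed recovers it wherever it sits. A stringent salt wash therefore has no purpose.

The plan is to use 50 mM MES, pH 6.0, with no added potassium or other salts, for every step at 4 °C and about 0.2 mL per minute. Condition each cartridge with 5 mL to displace the storage solution, and discard that effluent. Prepare the load by diluting 30 µL of 10 mg/L lead to 10 mL in MES, giving 300 ng/10 mL = 30 ng/mL, and apply 1.00 mL. Wash with 0.5 mL, expel the remaining liquid into the same tube as the flow-through, and digest the bed without eluting.

Most of the lead should probably remain on the bed, and confidence is high that the mass balance will work even if capture is incomplete. As the one precaution, acidify the combined effluent to about 2% nitric acid in its collection tube, so that lead lost to the walls is not credited to the sorbent.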